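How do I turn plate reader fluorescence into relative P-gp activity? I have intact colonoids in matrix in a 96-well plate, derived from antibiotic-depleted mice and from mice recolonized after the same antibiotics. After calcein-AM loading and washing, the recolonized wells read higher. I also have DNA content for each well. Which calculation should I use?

Most people would normalize to DNA and call the brighter wells weaker pumpers, but that cannot establish even which group pumps more. Esterases generate the signal, and recolonization can strongly induce them along with P-gp, so brightness and efflux may rise together. Apical-in colonoids also keep exported substrate in their lumens. Esterase induction is unproven here, so check hydrolysis in lysates. For activity, measure rhodamine 123 permeability both ways across intact monolayers on inserts, with and without tariquidar. Divide basolateral-to-apical permeability by the reverse, and compare the inhibitor-sensitive part between groups.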